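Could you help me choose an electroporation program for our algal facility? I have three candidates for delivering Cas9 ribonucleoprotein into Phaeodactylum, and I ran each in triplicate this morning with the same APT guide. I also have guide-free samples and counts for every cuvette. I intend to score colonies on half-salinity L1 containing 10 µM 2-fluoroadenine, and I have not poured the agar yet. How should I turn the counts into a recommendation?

Your ranking will depend on having enough colonies, so begin by including adenine at 5 mg/L in that agar. With 2-fluoroadenine alone, many successful edits never become colonies, leaving smaller, noisier counts that understate every program. Adenine is harmful to wild type, and APT mutants have lost its salvage enzyme, but it still raises their recovery without spoiling selection.

1. Hold all samples in drug-free medium for two days while residual APT declines.
2. Plate each across the same series of densities, reserving a little for a viability check on plain agar.
3. For one cuvette, send half to drug plates lacking adenine. The benefit has had little direct testing, and this estimates it in your hands. Guide-free cells should fail on both formulations.
4. Count after two weeks or more, restreak a sample from each replicate, and sequence both APT copies.
5. Using only supplemented plates, compute colonies × confirmed edited fraction ÷ cells plated.

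Recommend the highest-yielding program if its lead exceeds the variation among replicates, and write the agar recipe into the facility protocol.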